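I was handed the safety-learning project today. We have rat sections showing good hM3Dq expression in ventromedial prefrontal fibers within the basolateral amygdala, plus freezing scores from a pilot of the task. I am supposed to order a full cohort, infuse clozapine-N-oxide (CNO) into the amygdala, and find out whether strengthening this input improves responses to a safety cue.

What tells me that the infusion will strengthen anything? I know hM3Dq excites cell bodies, but on these terminals it can suppress transmission. My working guess should be a fall to roughly two-thirds of baseline. Support for that is slim and other labs' findings vary, so I need my own measurement. Staining for c-Fos would not measure release.

Before ordering the cohort, I will prepare rats with channelrhodopsin plus hM3Dq, and others with channelrhodopsin alone, then wait about six weeks. In slices without prefrontal cell bodies, I will evoke currents of about 100 pA at −70 mV in picrotoxin, using two flashes 50 ms apart every 30 seconds. After five stable minutes, I will add 10 μM CNO and average the last five minutes.

I will test 100 × (CNO − baseline)/baseline two-sided. A smaller first current with a larger second-to-first ratio would suggest reduced release, provided controls hold steady. Only an increase justifies the planned experiment. Otherwise, I will propose validating optogenetic terminal stimulation.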